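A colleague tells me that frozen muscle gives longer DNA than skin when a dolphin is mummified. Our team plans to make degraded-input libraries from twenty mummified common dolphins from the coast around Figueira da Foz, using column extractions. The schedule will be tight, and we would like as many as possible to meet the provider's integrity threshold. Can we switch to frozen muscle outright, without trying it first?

Fragment profiles reflect both decay on the beach and handling at the bench, so skin's longer, rougher extraction may explain part of muscle's advantage. That advantage is not consistent between labs, so do check first. Divide both tissues from a few carcasses between freezing and 96% ethanol, match the digestion times, and run a gel and a long cetacean-specific PCR. Meanwhile, bank plenty of muscle at −20 °C, since its DNA is scarcer and less pure. Adopt frozen muscle unless another combination amplifies better, and rank extracts by measured length, which concentration cannot predict.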